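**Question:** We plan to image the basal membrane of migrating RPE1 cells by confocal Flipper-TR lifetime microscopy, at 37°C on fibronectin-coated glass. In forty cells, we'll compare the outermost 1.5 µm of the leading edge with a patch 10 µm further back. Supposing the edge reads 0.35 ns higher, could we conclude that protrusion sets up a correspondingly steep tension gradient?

**Best answer:** One of your regions lies where the surface you want runs close to another. An instrument that cannot separate two layers credits both signals to one. In mouse hearts, for instance, voltage dye over the thin right ventricle probably picks up light from the septum behind it, making conduction look late.

Your second layer is the free upper membrane, which enters the optical section at the outline. On glass it happens to read about 0.25 ns higher than adhered membrane. The real gradient totals only about 0.2 ns, so your difference could greatly exaggerate it, and wouldn't by itself prove that there is one.

This mixing probably explains why the outer 1–2 µm reads high even at retracting or actin-arrested edges. The evidence for protrusion's effect is a roughly linear decline over 10 µm or more. Bin lifetime every 0.5 µm from the edge, discard the first 2–3 µm, and fit out to 10–12 µm. Claim a gradient if the front still slopes while the rear, over the same window, is flat.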